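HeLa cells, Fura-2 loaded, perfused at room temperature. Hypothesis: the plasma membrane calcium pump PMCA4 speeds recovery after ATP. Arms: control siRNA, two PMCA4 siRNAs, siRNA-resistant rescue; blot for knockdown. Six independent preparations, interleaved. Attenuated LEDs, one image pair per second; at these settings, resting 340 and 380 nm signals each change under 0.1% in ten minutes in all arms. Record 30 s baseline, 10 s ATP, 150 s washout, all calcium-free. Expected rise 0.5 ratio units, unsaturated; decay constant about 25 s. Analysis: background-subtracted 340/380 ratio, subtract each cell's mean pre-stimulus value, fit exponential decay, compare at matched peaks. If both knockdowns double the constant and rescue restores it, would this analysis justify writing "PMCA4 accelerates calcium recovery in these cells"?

Let's see whether anything besides slower recovery could double that constant. Drift would matter because you subtract a fixed baseline, but under 0.1% per channel means at most about 0.2% in the ratio over ten minutes. For a resting ratio near one, that is 0.002 against a rise of 0.5, and your recording lasts only about three minutes.

Is the timing adequate? One pair per second samples a 25 s decay generously. At 50 s, the washout still covers three time constants and leaves only 5% of the peak, so the slow curves are well constrained too. Solution exchange could add a lag, but the arms share it, and it would tend to blur a difference.

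Then the ratio isn't linear in calcium, so your constant describes the ratio's decay. However, the signal is unsaturated and the peaks are matched, so you are comparing similar excursions. Knockdown might raise resting calcium, but a modest shift on this part of the curve should change the curvature far too little to mimic a doubling.

Fura-2 also buffers calcium, and heavier loading slows recovery. To explain your result, though, total buffering would have to roughly double with both siRNAs and return with rescue, across six interleaved preparations. Chance loading differences wouldn't follow that pattern, and the same pattern answers off-target effects.

What about the other fluxes? Calcium-free solution removes influx, so store-operated entry can't prop up the tail. Uptake into the ER and mitochondria continues, and release may linger after ATP, so you couldn't turn the doubling into an exact share of calcium pumped by PMCA4. But your sentence claims only that recovery is faster with PMCA4 present, which is what removing and restoring it tests.

So yes, with knockdown confirmed and the doubling and rescue consistent across the six preparations, you could write "PMCA4 accelerates calcium recovery in these cells" for the conditions you describe. Run it as planned.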